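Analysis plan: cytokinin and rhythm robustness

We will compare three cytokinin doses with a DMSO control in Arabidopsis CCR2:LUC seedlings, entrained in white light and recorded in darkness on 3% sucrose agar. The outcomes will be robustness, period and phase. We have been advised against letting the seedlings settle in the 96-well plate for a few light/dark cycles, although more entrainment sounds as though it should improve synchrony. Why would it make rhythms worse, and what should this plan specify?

Rationale. One to three extra cycles in the plate progressively damp these rhythms, reduce their precision and delay them by roughly an hour per cycle. The reason is unsettled. Seedlings that wait in the wells also get older, so age could be responsible instead of the wells. Matching both keeps our dose groups comparable under either explanation.

Scoring. We will estimate period and relative amplitude error (RAE) by FFT-NLLS, with higher RAE indicating a less reliable rhythm. Averaging only successful fits favours strong rhythms, so every failed fit will receive an RAE of 1. The primary robustness outcome will be the mean across all seedlings at each dose, reported beside the fitted-only mean and the percentage of failures. Period and phase will come from fitted traces.

Schedule. All groups will come from one sowing, entrained on growth plates in 12 h light/12 h dark at 22°C. We will transfer six-day-old seedlings to every dose during the same afternoon and begin recording at that dusk, in darkness at 21°C.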